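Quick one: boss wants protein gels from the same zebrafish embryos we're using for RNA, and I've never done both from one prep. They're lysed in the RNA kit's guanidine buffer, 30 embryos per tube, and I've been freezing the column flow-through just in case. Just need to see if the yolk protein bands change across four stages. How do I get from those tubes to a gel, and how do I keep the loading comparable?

Use that flow-through, which holds most of the protein, but precipitate it first because guanidine makes SDS crash out.

1. Finish the RNA preps, keeping each first flow-through separate from the washes.
2. Warm to dissolve any crystals. Mix a third of each (ten embryos' worth) with four volumes of cold acetone, and leave at −20 °C for an hour.
3. Spin at 15,000 g for 10 minutes, wash twice with cold 90% ethanol and briefly air-dry.
4. Dissolve in 100 µL reducing Laemmli buffer at 95 °C for five minutes.
5. Run 3 µL (0.3 embryo) on a 4–20% gel and stain with Coomassie.

Load equal embryo equivalents, since yolk dominates total protein and equalizing that would hide its decline. Run replicate tubes to check recovery, and keep bleach away from the guanidine waste.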